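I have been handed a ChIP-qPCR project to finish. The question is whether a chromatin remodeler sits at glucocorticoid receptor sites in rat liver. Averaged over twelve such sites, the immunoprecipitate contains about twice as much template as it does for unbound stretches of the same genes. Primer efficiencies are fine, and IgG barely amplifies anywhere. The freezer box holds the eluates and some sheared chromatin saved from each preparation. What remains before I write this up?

Template abundance reflects chromatin recovery as well as antibody capture. Accessible sites can yield two- to threefold more DNA before immunoprecipitation, which unbound stretches and barely detectable IgG can miss.

So I'll amplify the saved input at every locus and test, across biological replicates, whether ChIP/input at receptor sites exceeds ChIP/input at controls.

Even that wouldn't prove occupancy, particularly at active promoters or heavily transcribed genes. I'd check that low input hadn't raised the ratio, then require either an independent assay or loss of enrichment with our antibody in remodeler-knockout liver.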